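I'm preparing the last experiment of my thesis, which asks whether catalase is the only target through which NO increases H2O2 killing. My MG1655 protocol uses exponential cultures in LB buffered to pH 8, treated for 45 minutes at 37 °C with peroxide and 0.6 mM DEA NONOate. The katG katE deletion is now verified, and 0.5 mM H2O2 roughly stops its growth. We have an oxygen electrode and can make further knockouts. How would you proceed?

Make 0.06 mM donor with 0.5 mM H2O2 your main condition. That tenfold cut in donor matters more than anything else here.

Respiration is fully blocked by about 0.03 mM donor, which encourages iron reduction and Fenton damage. Catalase is only about half inhibited at 0.06 mM and almost fully inhibited at 0.6 mM, which explains your wild-type dose. However, abundant NO also protects cells. With no catalase left to inhibit, 0.6 mM would probably appear to do nothing even though a second pathway exists.

1. Use your electrode to find the least donor that stops respiration, matching your assay conditions, since pH and escaping gas change exposure. Shift the low doses below if needed to span that value to about fivefold higher.
2. Combine each of 0, 0.06, 0.15 and 0.6 mM donor with each of 0, 0.25, 0.5 and 0.75 mM H2O2. Treat as usual and plate independent replicates.
3. Express survival as a fraction S of the untreated control, and calculate I = log10[S(both) / (S(donor) × S(H2O2))]. Sensitization makes I negative, and protection makes it positive.
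4. Graph I against donor dose, allowing the curve to turn. With 0.5 mM H2O2, expect sensitization at 0.06–0.15 mM and little at 0.6 mM. Where peroxide is strongly lethal, high donor may improve survival.
5. Test the pathway in your catalase mutant. Removing flavin reductase (fre) should nearly eliminate low-dose sensitization. Removing both NADH dehydrogenases (ndh and nuo) should cause hypersensitivity to peroxide alone, with low and high donor both protecting.
6. Write that no other target is detectable only if the entire grid lacks sensitization.

In your discussion, note that these expectations come from one background and medium, at peroxide levels far above physiological estimates. Iron binding may explain the protection, but this has not been proved.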